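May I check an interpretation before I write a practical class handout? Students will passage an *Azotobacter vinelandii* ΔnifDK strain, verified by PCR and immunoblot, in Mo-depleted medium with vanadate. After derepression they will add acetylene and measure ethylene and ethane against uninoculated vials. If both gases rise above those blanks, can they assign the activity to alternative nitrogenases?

A hasty assignment from ethane alone can credit the wrong enzyme when cells still carry NifDK. After long Mo starvation with vanadate, even a mutant lacking both alternative nitrogenases makes both gases at about its parent's rate.

Your strain has a verified nifDK deletion, so there is no NifDK to contribute and the usual reading holds. Have the students subtract the uninoculated blanks and look for a small ethane peak, about 1% of the ethylene. They should then assign the activity to alternative nitrogenases.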